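Pentobarbital overdose is meant to kill a rat humanely while leaving its arteries fit for study. One brand, however, can leave the vessel lining almost unresponsive to flow, even after washing, whereas an equal dose of another does not. Different additives may be the reason.

Premixed plant medium is meant to make experiments uniform. But a premix can include citrate, a metal binder missing from the standard formula, which lowers seedling iron and can make genotypes differ in zinc when they otherwise would not.

Both products are chosen by name, and both bring effects that the name does not predict.

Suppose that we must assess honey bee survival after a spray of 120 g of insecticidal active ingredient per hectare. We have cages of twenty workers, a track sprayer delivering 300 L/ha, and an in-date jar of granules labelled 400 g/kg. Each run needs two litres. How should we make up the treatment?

The conclusion will concern a substance, but the experiment uses one manufacturer's batch, whose peculiarities will silently become part of the answer. Like the drug brand or the premix, the jar could shape what seems to be biology. Too little active ingredient would give false reassurance, and too much would give undue alarm.

With pesticides, the declared amount itself can be wrong, so the remedy is to measure it. Evidence is limited, but discrepancies beyond 10% do not appear rare. Have three representative portions analysed chromatographically against a certified standard. Two litres must contain 0.80 g of active ingredient, so granules assaying at 500 g/kg would call for 1.60 g, where the label suggests 2.00 g. Analyse the stirred solution as loaded, and weigh deposits at the start, middle and end. State exposure as measured concentration multiplied by measured deposit.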